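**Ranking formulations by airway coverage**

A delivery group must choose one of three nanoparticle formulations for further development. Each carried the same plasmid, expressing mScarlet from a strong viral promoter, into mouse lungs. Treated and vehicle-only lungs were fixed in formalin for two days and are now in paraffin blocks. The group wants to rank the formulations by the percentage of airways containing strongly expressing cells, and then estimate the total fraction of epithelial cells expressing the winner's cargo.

A hasty ranking from antibody-stained slides could credit weakly expressing cells as strong ones, because staining brightens them. It would also spend two days revealing a pattern that might be visible in an hour. Processing dims mScarlet, but a heavily loaded cell can stand out with only a fraction of its fluorescence left. Heated retrieval may remove that fraction, so begin with unstained tissue.

1. Cut consecutive 5 μm sections from every block, including vehicle controls, and keep spares.
2. Heat one slide per block at roughly 60°C until the paraffin just melts. Immerse it in xylene twice, for 3 minutes each time.
3. Allow about 3 minutes each in 95% ethanol, 75% ethanol and distilled water, then coverslip directly with aqueous DAPI antifade.
4. Choose airways by DAPI and promptly capture widefield red images. Use one exposure throughout, just short of saturating the brightest cells.
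5. Count an airway as positive when it holds cell-shaped signal well above that of vehicle airways. Exclude objects that also glow green as probable autofluorescence.
6. For each mouse, divide positive airways by airways examined and multiply by 100. Compare formulations using these per-animal values.

Before trusting the ranking, immunostain the neighbor of a known positive section and confirm that the distributions agree. Support for direct viewing is qualitative, limited to strongly expressed mScarlet and TagGFP2 in lung, and experience varies among laboratories. Some abundant reporters lose nearly all their signal. Stain spares from blank or ambiguous samples before scoring them as zero.

The winner's total expressing fraction includes dim cells, which direct imaging can miss. Obtain it from immunostained spares by dividing positive epithelial cells by all epithelial cells counted.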